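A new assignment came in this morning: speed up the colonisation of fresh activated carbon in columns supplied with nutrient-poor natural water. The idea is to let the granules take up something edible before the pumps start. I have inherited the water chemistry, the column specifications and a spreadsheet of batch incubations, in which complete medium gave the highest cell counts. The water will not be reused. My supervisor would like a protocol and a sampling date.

My first instinct is to copy the batch winner, but what does "nutrient-poor" mean once the water is moving? A batch contains only concentration × volume. A column receives concentration × flow × time, which can be hundreds of times more. Complete medium may have won simply by relieving a shortage that my columns will never have.

So the deciding step is to total nitrogen and phosphorus over eight days and divide by dry bed mass. At a molar C:N:P ratio of 100:10:1, a preload of 10 mg carbon per gram wants about 1.2 mg nitrogen and 0.26 mg phosphorus. That is probably an overestimate.

If delivery comes close, I will adsorb 24 mg sucrose per dry gram over 24 hours, rinse and start pumping. It stays on the granules while minerals arrive, and can outgrow an LB preload several times over. If delivery is far too low, I will raise the flow or compare both in miniature flowing columns. That comparison is sensible anyway, as the guidance comes from a single water source.

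I will propose counting near day eight against unloaded carbon, and warn that the advantage disappears within about two months.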